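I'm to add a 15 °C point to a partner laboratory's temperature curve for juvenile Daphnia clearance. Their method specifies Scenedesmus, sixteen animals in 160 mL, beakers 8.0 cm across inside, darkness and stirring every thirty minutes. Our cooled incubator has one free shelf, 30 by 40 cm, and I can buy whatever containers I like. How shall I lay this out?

My number will be set among numbers obtained in someone else's apparatus. That works only if the apparatus contributes equally to all of them, and with an active animal I can't assume that a container merely holds the liquid. Its form may influence how the occupant spends its time.

Their water is 3.2 cm deep, so depth divided by width is 0.4. If I saved shelf space with 6 cm jars, I'd have 5.7 cm of water and a ratio above 0.9. Daphnia graze less in that shape, probably because more time goes on ascending and resting. Cooling should lower clearance as well, so I would credit the whole drop to temperature and make the curve too steep.

I need to copy their ratio as carefully as their food density, because shape alters swimming and clearance without leaving any trace in oxygen or ungrazed counts. I'll buy straight-sided 8.0 cm beakers, check the bore with callipers and confirm the 3.2 cm fill. Six grazed beakers and six controls will fit in three rows of four. Animal size and stirring will follow their method, and I'll send both dimensions along with the result.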